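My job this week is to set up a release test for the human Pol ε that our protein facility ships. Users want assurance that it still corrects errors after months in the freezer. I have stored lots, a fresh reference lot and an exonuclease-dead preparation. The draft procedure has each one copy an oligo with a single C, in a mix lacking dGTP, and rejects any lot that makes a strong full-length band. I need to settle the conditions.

That rule could have me discarding good enzyme. At 200 µM dNTPs, healthy Pol ε gets across C roughly as well as the exonuclease-dead form, usually by adding A. Changing the neighbouring bases or dropping to 80 µM is unlikely to rescue the test.

I need a different stall base. I will use a single G and leave out dCTP, with A and T templates as alternatives. The other nucleotides stay at 200 µM, since physiological levels can erase the contrast. I will equalise polymerase activity using all four dNTPs and add several hundred times more DNA than enzyme to limit rebinding.

I will sample at minutes one through four at 37 °C and score 100 × full-length / (full-length + stalled), averaging only if that stays steady while product accumulates and primer remains abundant.

Not every lab sees the same pattern, so I must show that fresh and exonuclease-dead preparations separate before setting a cutoff. Suspect lots will get a mismatched-primer excision test without dNTPs before rejection.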